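Dear student,

Output that survives a removal is easily credited to the wrong source. Take a drug that recruits two enzymes to destroy a protein. A version unable to recruit one may remain potent, suggesting that enzyme never mattered. Probably this version simply reaches higher levels in cells and works through the other. Your purity test raises a related question.

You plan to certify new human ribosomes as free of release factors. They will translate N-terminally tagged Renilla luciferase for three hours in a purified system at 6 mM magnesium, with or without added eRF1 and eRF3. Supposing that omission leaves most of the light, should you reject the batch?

You would be assigning leftover output to one mechanism when another could supply it. Your equivalent of the second enzyme is probably mismatched tRNA decoding the stop. Blame contamination, and you may discard clean ribosomes.

Activity can stay nearly intact without release factors, apparently because ribosomes continue past the stop and make extended enzyme. Since labs report mixed results, check by blotting for the tag. Longer products that survive RNase A would indicate that termination is impaired despite the light. Then judge purity directly: blot one reaction's worth of ribosomes for both factors, beside standards diluted to about one fiftieth of the working dose.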